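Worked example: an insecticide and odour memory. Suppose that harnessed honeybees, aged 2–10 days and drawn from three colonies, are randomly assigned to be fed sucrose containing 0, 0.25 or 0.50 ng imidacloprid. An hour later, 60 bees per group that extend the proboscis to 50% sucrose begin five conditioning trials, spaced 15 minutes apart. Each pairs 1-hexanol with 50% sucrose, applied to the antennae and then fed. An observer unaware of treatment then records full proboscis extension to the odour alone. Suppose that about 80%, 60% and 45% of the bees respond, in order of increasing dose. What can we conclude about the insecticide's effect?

What the observer sees is a movement, which requires a bee to smell hexanol, remember its link with sugar and extend her proboscis. If memory were untouched, could I still get this gradient? I could if dosed bees stopped sensing the reward or became unable to respond, but then I would expect them to fail with sucrose as well as odour.

To turn 80% into 45%, that failure would have to affect about 44% of the high-dose group, or 26 of 60 bees. Yet all of them extended to sucrose an hour after dosing, when the drug had already had time to act. These doses are well below those that usually incapacitate bees, and 50% sucrose is strong enough to overcome a modest loss of sensitivity. Such widespread new failure over the following hour seems unlikely, and it would be conspicuous as the bees were stimulated and fed at each trial.

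I also wonder about extension without learning, through spontaneous responses or arousal by sugar. With no association formed, I would expect only a small minority to respond, and arousal largely fades within minutes. Suppressing that background is unlikely to account for 35 percentage points.

I conclude that imidacloprid impairs olfactory learning or early memory performance in a dose-related way among sucrose-responsive bees, with responders falling from 48 to 36 to 27 of 60. This test does not separate weaker acquisition, including any contribution from altered odour processing, from poorer retention or recall.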